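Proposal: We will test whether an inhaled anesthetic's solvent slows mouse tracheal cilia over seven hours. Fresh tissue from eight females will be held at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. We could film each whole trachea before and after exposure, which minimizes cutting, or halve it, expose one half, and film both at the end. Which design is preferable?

Review: The first design draws its reference from a different hour than its result. Using a specimen as its own control removes differences between specimens, but it cannot remove what time does to all of them. A background trend that opposes the treatment can cancel it outright.

That is the danger here, because these cilia happen to get faster in this bath. If the solvent left them a quarter slower than they would otherwise be, they would finish near their starting frequency, and you would declare it safe.

Choose the halves. Your solution needs no added calcium, magnesium or buffer to sustain frequency for twelve hours, but allow for a rise of roughly a third during your exposure. Its cause is unknown, and the obvious changes of bath do not give a steady baseline: serum-supplemented L-15 also gives a rise, and omitting glucose gives a fall. Assign upper and lower halves to treatment at random, keep both equally warm, and film them within minutes of each other at seven hours. Report the treated-to-untreated ratio for each mouse.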